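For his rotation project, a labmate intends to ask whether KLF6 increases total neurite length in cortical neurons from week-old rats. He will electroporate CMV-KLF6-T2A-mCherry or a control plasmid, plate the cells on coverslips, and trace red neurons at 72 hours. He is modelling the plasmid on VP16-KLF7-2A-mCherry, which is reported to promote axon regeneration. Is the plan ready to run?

The culture conditions are fine, but the plasmid should change. In this assay KLF6-T2A-mCherry promotes less growth than untagged KLF6, so he could wrongly conclude that the gene does nothing. The untagged gene adds roughly a third to neurite length. He should expect to forfeit most of that, though this estimate has little evidence behind it. The reason for the loss is unknown.

The KLF7 precedent gives no protection. A relative can work in a design that weakens KLF6, and it isn't established that linked VP16-KLF7 equals its own unlinked form.

He should put plain wildtype KLF6 in the CMV vector, with no tag or VP16 domain, and mix four parts of it with one part EGFP plasmid. That ratio is reported to give over 90% co-expression. Control cells should get EBFP in place of KLF6, with the same backbone and total DNA. He should then confirm raised KLF6 in green neurons by immunostaining and compare their lengths with the controls. I would approve the project with that substitution.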